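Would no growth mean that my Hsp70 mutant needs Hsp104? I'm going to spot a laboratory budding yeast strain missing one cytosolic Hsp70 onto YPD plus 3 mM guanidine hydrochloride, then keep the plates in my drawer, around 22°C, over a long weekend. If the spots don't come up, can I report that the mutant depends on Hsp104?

No. At around 22°C, 3 mM guanidine inhibits wild-type laboratory yeast on rich agar too, and can stop its colonies from appearing at all. You could get that result without any mutation. The dose's reputation for being harmless fits 30°C, where wild type grows almost normally. Spot serial dilutions of your mutant and its parent on YPD with and without the drug, and grow everything together at 30°C. Compare each strain with its untreated spots, and follow up a mutant-specific loss by deleting HSP104.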